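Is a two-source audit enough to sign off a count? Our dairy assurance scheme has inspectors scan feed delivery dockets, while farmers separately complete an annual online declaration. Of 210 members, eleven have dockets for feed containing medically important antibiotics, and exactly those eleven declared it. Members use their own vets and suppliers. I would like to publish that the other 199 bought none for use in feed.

You can't say that about the 199 yet. Picture a farmer who collects a bag of premix from the vet during a bout of calf pneumonia and stirs it into the ration for a week. There is no mill docket. Months later, the farmer may not recall it, or may not think of it as medicated feed, and ticks "no". Your sources match and both are wrong.

Ask members for consent to obtain prescriptions and sales ledgers from all their veterinary practices. Include paper prescriptions and those carried over from the previous year. Link each to a docket or a clinic sale, and call it unfilled only after searching both. Then count every member with a purchase or declared use. Also add a question about outbreak treatments and vet-supplied products put in feed or milk.

You could be missing around half the buyers, although that estimate rests on little evidence and should not be used as a multiplier. If you must publish now, write: "At least eleven members obtained these drugs for in-feed use. Direct veterinary sales were not checked."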